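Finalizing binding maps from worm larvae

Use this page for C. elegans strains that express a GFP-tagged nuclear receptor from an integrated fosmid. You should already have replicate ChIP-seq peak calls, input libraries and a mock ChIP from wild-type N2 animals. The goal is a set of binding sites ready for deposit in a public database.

1. Look up the fosmid's full genomic span, because its reads align there wherever it integrated.
2. Withhold all peaks in that span, however reproducible. Extra copies probably inflate background, which can survive input and N2 controls.
3. Build the motif from outside peaks to keep it independent.
4. Return only separately supported peaks, such as clear summits with strong motif matches. Test random, same-sized windows in the span, since common matches prove little.
5. Deposit the span and both lists, because withheld peaks may include real sites.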